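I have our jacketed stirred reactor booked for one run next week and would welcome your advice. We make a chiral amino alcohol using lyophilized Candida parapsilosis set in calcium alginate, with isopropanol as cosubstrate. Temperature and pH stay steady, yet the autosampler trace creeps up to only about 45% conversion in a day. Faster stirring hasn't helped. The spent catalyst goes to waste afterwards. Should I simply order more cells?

Change the hardening bath before buying biomass. Adding more of the same beads assumes that the gel is inert packaging, but its crosslinking ion influences the reaction. With a slow substrate, this yeast can gain tens of percentage points of conversion in fresh zinc alginate. Neither your amine nor a long soak in zinc salt is a reason to rule it out.

1. This week, form 1.5–2 mm beads from a single slurry in two chilled baths, one of zinc chloride and one of calcium chloride, each 2% w/v.
2. Harden both for 12 hours and give them three washes in 50 mM Tris at pH 7.5.
3. Run small pilots at 30 °C using 10 mM ketone, 4% v/v isopropanol and 0.3 g beads per mL of 25 mM Tris at pH 7.0.
4. Sample at 2, 4, 8 and 24 hours, and measure enantiomeric excess.

The pilots matter because support comes from only one strain. If zinc wins, charge the reactor with fresh zinc beads. Their poorer durability over repeated cycles won't affect a single booking.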